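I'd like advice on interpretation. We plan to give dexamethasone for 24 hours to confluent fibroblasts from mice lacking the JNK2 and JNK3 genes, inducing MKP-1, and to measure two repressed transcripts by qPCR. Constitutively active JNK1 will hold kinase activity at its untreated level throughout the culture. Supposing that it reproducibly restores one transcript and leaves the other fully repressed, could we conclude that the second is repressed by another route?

A selective rescue by one member of a kinase family often can't support that conclusion. The treatment may also inhibit a relative with different targets, which the construct leaves unrestored. That is probably why active JNK1 fails to protect survivin from dexamethasone in pancreatic cancer stem-like cells, where JNK2 is present.

This explanation needs a second family member, however, and your fibroblasts lack both of the other JNK genes. By restoring JNK1 you restore the only JNK that the drug could have inhibited.

So yes, take the ordinary reading. Report that in these cells JNK inhibition accounts for repression of the first transcript, while the second is repressed even with JNK activity maintained, and draw it on a separate branch.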